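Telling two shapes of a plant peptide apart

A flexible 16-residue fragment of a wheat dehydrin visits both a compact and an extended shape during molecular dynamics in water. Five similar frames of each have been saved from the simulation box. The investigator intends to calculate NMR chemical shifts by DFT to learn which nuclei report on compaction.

Delete all waters before calculating shieldings, and use continuum solvent alone. Five frames cannot average out frozen water arrangements, whose scatter can hide most conformational differences. A continuum underpredicts amide proton shifts, but constant offsets cancel between shapes.

For every nucleus, regardless of atom type, divide the absolute difference between state means by the pooled standard deviation, and keep values above 3.29. Score cheap predictors such as SPARTA+ too, since they can discriminate at least as well as DFT. Findings vary between laboratories, so check a few residues with and without waters.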